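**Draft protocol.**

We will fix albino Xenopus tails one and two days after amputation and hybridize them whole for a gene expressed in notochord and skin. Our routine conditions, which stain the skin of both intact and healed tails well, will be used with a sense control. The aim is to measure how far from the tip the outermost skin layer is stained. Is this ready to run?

**Comments.** Pigment might obscure the stain, but these animals are albino.

The healed specimens do put a barrier in the reagents' path, and whatever lies beyond a barrier can be missed. Similarly, a culture insert can conceal lipid transfer between cells, possibly by excluding large carriers. Wound epithelium seals the notochord within a day, so routine staining may well leave it falsely pale.

However, the notochord contributes nothing to this measurement. The layer being scored is bathed directly in every solution, and the distance will be the same whether the tissue beneath stains or not. The protocol is ready.

1. Process both groups with the routine digestion and washes.
2. Stop development when the skin is clearly stained and the sense control is still clean.
3. Measure the extent of surface staining from the tip, and report it as epidermal expression.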